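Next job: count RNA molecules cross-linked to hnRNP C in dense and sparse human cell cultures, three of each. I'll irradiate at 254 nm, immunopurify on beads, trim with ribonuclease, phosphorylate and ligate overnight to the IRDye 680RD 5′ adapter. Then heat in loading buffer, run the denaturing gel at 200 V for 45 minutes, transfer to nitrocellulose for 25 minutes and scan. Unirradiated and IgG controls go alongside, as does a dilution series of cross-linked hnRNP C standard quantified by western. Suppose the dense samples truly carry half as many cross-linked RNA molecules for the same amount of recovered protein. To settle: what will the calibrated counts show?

Imagine we get the wrong ratio, with clean unirradiated and IgG lanes and a perfectly linear standard. Where could it have gone wrong? The blanks establish specificity, and the standard converts fluorescence into molecules. Neither tells us what fraction of the RNA in each sample received an adapter, so we work back to trimming and ligation.

Dense cultures could bring more RNA into the digest and end up with longer fragments, while sparse samples could be cut so short that some ends become hard to ligate. To erase the difference, though, dense samples would need twice the labelling efficiency. We are trimming after immunopurification, when most bulk RNA and cellular inhibitors have been washed away, and the same protein protects the fragments in both cases. Each fragment offers one 5′ end regardless of length, and overnight ligation with excess adapter should even out modest rate differences. With comparable bead loads, a twofold bias is unlikely. Ligation may well be incomplete, but a shared shortfall cancels in the ratio.

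Next we consider losses after labelling. The cross-link and adapter are covalently attached, and both they and the dye should tolerate ordinary heating in loading buffer. A 25-minute transfer could leave some material in the gel, but the complexes are essentially the same size in both groups, and the similar standard travels alongside. We would need one group to transfer twice as well as the other, and nothing here suggests that.

We should therefore expect the dense samples to show about half as many cross-linked RNA molecules per unit of recovered hnRNP C as the sparse samples, with both blanks near background. The absolute numbers count adapter-labelled molecules and will run low unless the calibration accounts for ligation efficiency, but the roughly 0.5 ratio should hold.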